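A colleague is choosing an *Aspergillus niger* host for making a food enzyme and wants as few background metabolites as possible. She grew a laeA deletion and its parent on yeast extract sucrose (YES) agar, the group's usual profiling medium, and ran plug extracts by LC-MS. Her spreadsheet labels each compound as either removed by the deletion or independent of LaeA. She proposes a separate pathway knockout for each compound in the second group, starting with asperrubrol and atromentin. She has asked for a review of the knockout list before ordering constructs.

Most people would begin by ranking the mutant's remaining peaks by size and targeting the largest. That could waste months here, because YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86. On Czapek yeast autolysate (CYA) agar, the laeA deletion alone removes all three. The label "independent" is therefore unsupported, and the list should be rebuilt as follows.

1. Make CYA the main comparison, which sacrifices little coverage. Per liter, use 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. Grow replicate plates of both strains in the dark at 25 °C for seven days. Include a complemented strain or a second deletion to confirm the differences.
3. Extract three plugs from each plate with ethyl acetate, dichloromethane and methanol. Dry the extracts, redissolve them in methanol and run the LC-MS.
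4. Look for gains as well as losses. Aspernigrin A appears on CYA when LaeA is missing, so the deletion can introduce contaminants of its own.
5. Record culture pH. The mutant acidifies poorly, and a repeat at controlled pH will test whether that explains a change.
6. Give each medium its own spreadsheet column. Mark unchanged compounds as not needing LaeA there, and mark those missing from both strains as untested.
7. Profile both strains in the intended enzyme production medium before ordering anything.

The CYA comparison shows which pathways the deletion can shut down, while the last step shows whether they stay off in her process. If that medium behaves like YES, extra knockouts may still be justified. She needs to check this directly, because the mechanism of the bypass is unknown and the evidence comes from a single laboratory lineage.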